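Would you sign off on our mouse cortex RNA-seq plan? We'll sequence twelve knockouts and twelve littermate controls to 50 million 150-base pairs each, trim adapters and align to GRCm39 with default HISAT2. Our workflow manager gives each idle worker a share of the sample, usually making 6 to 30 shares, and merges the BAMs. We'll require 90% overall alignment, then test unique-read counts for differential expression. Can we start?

One detail needs attention: the cluster's workload decides how much of a sample each aligner sees. A tool that draws on its own history can treat the same item differently in a large batch and a small one, so its output inherits any variation in batching.

HISAT2's history consists of splice sites found in preceding reads. On human paired-end data, splitting over a range like yours raises unique reads by a percent or two and cuts secondary alignments by up to about a tenth. The probable explanation is that small shares miss junctions that would reveal a second placement. If mouse reads of your length respond likewise, samples run on quiet days will gain counts in genes with close relatives. That could add noise, or mimic a knockout effect if the genotypes run at different times.

Your 90% threshold won't catch multimapped reads turning unique, because they count as aligned either way. Before starting, pin the workflow to the same few multithreaded processes for every sample. Then find out whether the effect applies to your material by aligning one sample unsplit, at your chosen count and in 30 shares. Work out 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. Finally, match unique reads by name and mate, count those that change position, and proceed once the differences at your chosen count are too small to affect your comparisons.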